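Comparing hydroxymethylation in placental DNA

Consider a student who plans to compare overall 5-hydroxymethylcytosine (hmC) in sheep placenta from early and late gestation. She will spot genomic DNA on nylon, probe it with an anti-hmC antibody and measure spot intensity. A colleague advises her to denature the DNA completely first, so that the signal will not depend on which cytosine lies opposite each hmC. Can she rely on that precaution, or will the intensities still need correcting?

She can rely on it. A dot blot of fully denatured DNA needs no correction for the opposite cytosine, because the partner strand is no longer paired with the hmC when the antibody arrives.

The concern comes from short duplexes, on which the polyclonal Active Motif 39769 recognises hmC across from methylcytosine (mC) or hmC but scarcely recognises it across from plain C. A methylated control cannot uncover this preference, since it gives little signal either way. Whether native genomic DNA behaves likewise is unsettled, but separating the strands makes the question irrelevant to her blot. She gives up any information about what each hmC was paired with, which a comparison of overall levels does not require.

She should heat each sample in 0.1 M NaOH at 95°C for 10 minutes, chill it on ice, neutralise it with cold ammonium acetate and promptly spot a twofold dilution series. After fixing and probing the membrane, she should normalise spots in the linear range to DNA loading and compare the two stages directly.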